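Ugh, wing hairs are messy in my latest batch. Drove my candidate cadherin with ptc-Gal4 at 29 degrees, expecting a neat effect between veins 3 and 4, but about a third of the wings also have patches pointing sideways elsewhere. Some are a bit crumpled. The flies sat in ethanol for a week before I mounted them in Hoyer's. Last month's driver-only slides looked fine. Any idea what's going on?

My first suspicion is handling, given the crumpling and the patches in only some wings. Ethanol storage is usually fine, but wings come out stiff, and moving them straight into Hoyer's can buckle the blade and push hairs over. Last month's controls can't exclude that unless they were treated identically.

These are the causes to consider, likeliest first:

1. The hairs were disturbed during mounting. Look for patches that follow folds, or hairs that are bent, broken or swept the same way. Rehydrate through 50% ethanol into water with a trace of detergent, about ten minutes each, then hold each wing by the hinge and lower the coverslip without sliding it.
2. The wings expanded badly at 29 degrees. Heat, crowding and strong Gal4 activity can all contribute, and the crumpling will be visible in live flies. Use uncrowded vials at 25 degrees, and collect adults a day or two after eclosion.
3. The cadherin has a real effect outside the stripe. Fat, Dachsous and Flamingo can all repolarise neighbouring cells, so this is plausible. Expect smooth swirls of intact hairs in reproducible positions, usually continuous with the stripe.

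The quickest check is to anaesthetise some flies from the same cross, inspect their wings, and mount a dozen flat ones fresh, with a quick dip in isopropanol followed by Euparal. If the patches vanish, it was the preparation. Meanwhile, sketch the patches from your existing slides onto one wing outline, since damage should scatter or follow creases while a phenotype should cluster.

If they persist, raise the cross alongside driver-only and UAS-only controls at both temperatures, and score about twenty flat wings each, blind. Include UAS-GFP and check pupal wings to see where the driver is active. Should adults remain ambiguous, stain pupal wings with phalloidin at about 32 to 34 hours after puparium formation at 25 degrees, which shows hair orientation before expansion can disturb it.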